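A hasty reader takes all the drug that vanishes from an enzyme preparation, beyond a control's loss, to be metabolised. Yet greasy drugs also disappear without metabolism, by amounts that differ inexplicably between preparations, so a borrowed control can invent turnover. Subtraction removes only the background that the control actually reproduces.

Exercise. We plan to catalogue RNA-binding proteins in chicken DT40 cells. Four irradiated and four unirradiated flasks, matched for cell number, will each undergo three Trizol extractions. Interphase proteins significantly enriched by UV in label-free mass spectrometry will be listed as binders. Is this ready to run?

Solution. This background is also borrowed from a different preparation, so any shortfall becomes signal. Crosslinked protein corresponds to metabolism, and stray free protein to the other losses. Human cell interphases hold more free protein when crosslinked complexes are present. Chicken interphases may too, filling the catalogue with reproducible false entries.

The plan needs changing. Each drug preparation can have its own control, but omitting UV can alter the background itself, so this control must share the sample's tube. Isotope-label the cells by SILAC, irradiate one population, and mix equal amounts before extraction. Spurious enrichment should then disappear. List a protein as a binder only after immunoblots of equal aliquots show that RNase, by removing the RNA that retards it, strengthens its normal-mass band.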